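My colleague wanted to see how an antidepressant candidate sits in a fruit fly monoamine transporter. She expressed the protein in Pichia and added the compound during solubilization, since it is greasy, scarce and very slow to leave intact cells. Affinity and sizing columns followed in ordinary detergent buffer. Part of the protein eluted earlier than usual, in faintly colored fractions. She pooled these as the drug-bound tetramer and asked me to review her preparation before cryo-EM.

The most important change is to dose the purified protein. Behavior in cells may not carry over to detergent, so the compound may never have bound, or may have left on the columns. Even inhibitors whose binding is stimulated by an ion gradient can sometimes load without one. I recommended the following.

1. Incubate the purified pool with 100 µM compound, in molar excess, for two hours on ice. This is a starting condition. Tight binding may survive one drug-free sizing run and concentration, sparing her stock.

2. For any companion structure with a weak amine substrate, add 1–10 mM for an hour on ice just before freezing, and do not remove it.

3. Compare sizing profiles from matched extractions with and without compound. This tests whether early dosing causes the shift, although a shift establishes neither occupancy nor a tetramer.

4. Identify the large species. Its color hints at a host complex, so look for extra gel bands and search mass spectrometry data against the Pichia proteome.

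5. Consider keeping such a complex if it is homogeneous, because added mass helps align small transporters. If early drug promotes it, dose at extraction to obtain the particle and again after purification to fill the pocket.

6. Freeze grids with and without the late dose, then compare pocket density and conformation. Begin the early-only model as an empty, resting-state transporter, and add ligand only where density supports it.

7. Test any partner by colocalization and co-immunoprecipitation before calling it physiological, and look for distortion against partner-free structures.

I told her that this advice rests on structural evidence from one transporter in one host, and that experience elsewhere is mixed. Her protein might hold the compound throughout, but she should confirm that in the paired maps before dropping the late dose.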